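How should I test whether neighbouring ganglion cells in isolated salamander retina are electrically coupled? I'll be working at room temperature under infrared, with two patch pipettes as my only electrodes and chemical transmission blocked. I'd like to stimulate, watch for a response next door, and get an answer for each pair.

Best answer: Inferring a connection from an evoked response is risky when the stimulus could itself alter the responding cell. Shocking the whole optic nerve has that problem. The brief excitation persists under a gap-junction blocker that removes the later suppression, perhaps through changed intrinsic excitability.

That requires massed stimulation, however, and your pipettes inject current into one cell at a time. Use standard paired whole-cell recording. Apply small hyperpolarising steps to one cell, average the voltage in the other, then swap. A smaller deflection of the same sign that follows each step indicates electrical coupling. Divide the neighbour's steady voltage change by the injected cell's to get the coupling coefficient.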